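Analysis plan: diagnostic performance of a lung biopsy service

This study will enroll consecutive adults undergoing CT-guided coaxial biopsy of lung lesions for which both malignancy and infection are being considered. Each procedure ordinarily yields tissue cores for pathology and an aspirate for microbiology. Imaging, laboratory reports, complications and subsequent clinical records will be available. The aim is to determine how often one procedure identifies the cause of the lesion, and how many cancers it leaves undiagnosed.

The primary comparison will be cores alone against cores plus an aspirate cell block. Cores can fail or sample benign tissue beside a tumor, and an aspirate used entirely for microbiology cannot correct that. Blocks are weaker alone but detect different cancers, potentially halving misses. A block will therefore be prepared in every case, including those with apparently adequate cores.

Operators will first fix two or three cores in 10% formalin for histology and organism stains. They will remove the gun, check position against the initial scan because hemorrhage can mimic lesion, and aspirate through the introducer with a 10 mL syringe before withdrawal. Stable patients will undergo aspiration even after unsuccessful coring.

Both laboratories will agree on minimum volumes, since the ideal division is unknown. Sterile, unfixed portions will go for mycobacterial/fungal culture, tuberculosis PCR where plausible, and anaerobic culture where bacteria are suspected. The remainder will be fixed in formalin and embedded in paraffin.

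Each specimen's result will be recorded separately, and malignancy in either will make the procedure positive. Suspicious lesions will be investigated further despite negative pathology or proven infection. Final diagnoses will rest on surgery, further biopsy, microbiology or about two years of follow-up.

The primary outcome will be calculated as follows:

Added yield = cancers detected only by cell block ÷ all confirmed cancers.

We will also report miss rates for cores, blocks and their combination, with confidence intervals. Inadequate specimens from cancers will count as misses. Infection detection will be reported by test and in combination, since even combined testing misses many infections.

Existing support is thin and may not transfer to ground-glass lesions or services without on-site cytologists, so results will be stratified accordingly. Pneumothorax, drainage and hemoptysis will be recorded. This design cannot measure aspiration's added risk or show that it outperforms extra cores or fresh-core culture.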